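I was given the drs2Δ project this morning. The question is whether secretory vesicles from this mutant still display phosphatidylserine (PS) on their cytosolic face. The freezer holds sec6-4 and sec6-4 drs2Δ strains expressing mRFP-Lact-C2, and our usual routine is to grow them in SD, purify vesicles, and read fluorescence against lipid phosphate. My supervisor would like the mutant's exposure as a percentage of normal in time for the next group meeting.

Above all, I need a third strain, sec6-4 cho1Δ with the same probe. It makes no PS, so its vesicles will show how much fluorescence is background. In SD, that could be about two-thirds of the parent's signal, making a direct comparison understate the loss roughly threefold. The figure is provisional and its cause unknown, so I must determine ours, in the very medium used for the other strains.

My plan is as follows.

1. I will check whether the strains survive the temperature shift in rich medium, where background should be lower. If they do better in SD, all three stay in SD. Every flask gets 1 mM ethanolamine because cho1Δ requires it.

2. After two hours at 37 °C, I will make and lyse spheroplasts, remove debris at 13,000g, and collect membranes at 100,000g. These get floated through 15–30% Nycodenz. Including 0.1 M NaCl limits nonspecific binding but will not remove the background.

3. I will read fluorescence and phospholipid phosphate across the gradient. The lipid peak must line up with Pma1 and be absent from an unshifted culture. Without a clean peak, I stop. Otherwise, I take fluorescence per phospholipid from the peak and its neighbours.

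4. The number to present is 100 × (drs2Δ − cho1Δ) / (parent − cho1Δ). If, for illustration, the parent read 100, the mutant 68 and cho1Δ 60, exposure would be only 20% of normal.

5. I will work this out separately for independent preparations, show the uncertainty that subtraction amplifies, and test drs2Δ against each control. A match with cho1Δ means "no detectable exposed PS". If I cannot distinguish the controls, the assay has told me nothing.

At the meeting, I should explain that this covers low-density vesicles and rests on two untested assumptions: equal background among strains and a linear response above it. I also need total vesicle PS before blaming reduced flipping, since a poorer supply could look the same.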